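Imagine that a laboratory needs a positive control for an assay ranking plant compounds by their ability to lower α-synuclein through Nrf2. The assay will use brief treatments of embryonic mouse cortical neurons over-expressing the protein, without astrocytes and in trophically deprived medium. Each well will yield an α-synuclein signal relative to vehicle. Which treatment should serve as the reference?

Work backward from a meaningful fall in signal.

First, Nrf2 must be available. These neurons repress it epigenetically, so the reference needs trichostatin A (TSA), which relieves the repression. Verify that Nrf2 mRNA rises after a 16-hour exposure.

Second, the activator must actually lower the protein. The customary choice, 10 µM tBHQ, does not detectably do so even after TSA, whereas CDDO-TFEA after TSA does. This gives the schedule: 1 µM TSA for 8 hours, then 250 nM CDDO-TFEA for 24 hours.

Third, target induction cannot substitute for the protein measurement, since tBHQ reportedly induces targets after TSA. Whether its activation is too weak or its own stress cancels the benefit is unresolved. Hence measure α-synuclein alongside Hmox1 and Nqo1.

Fourth, injury can also reduce a well's signal. Record survival and the stress gene Jun, as tolerance of the combination is not established. Single-drug and Nrf2-knockout controls test what the decrease depends on.

Adopt TSA followed by CDDO-TFEA if it passes these checks, and run each plant compound beside it after TSA.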